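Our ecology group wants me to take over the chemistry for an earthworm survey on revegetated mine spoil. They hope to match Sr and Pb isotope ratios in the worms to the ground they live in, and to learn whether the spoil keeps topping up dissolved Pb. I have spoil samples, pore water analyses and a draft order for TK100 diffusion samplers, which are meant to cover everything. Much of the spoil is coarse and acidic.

I need to add Chelex samplers to that order. TK100 suits Sr and isotope ratios, but it binds metals by giving off protons, and this spoil probably has little capacity to neutralize them. I could end up measuring Pb loosened by my own device. In soils the excess over Chelex is roughly three- to tenfold, and I should be prepared for the high end.

Both types will go onto each sample under the same conditions. My spreadsheet needs M = ce(Vlayer + Veluate)/fe, with ce the eluate concentration and fe the recovery for that resin and fraction. Next comes cDGT = MΔg/(DAt), using diffusion path length, diffusion coefficient, area and time. Finally, R = cDGT/csolution.

I will judge native resupply from Chelex, taking roughly 0.2 as limited. Any TK100 value lacking a partner is just a ceiling, since there is no universal correction.

Acidification is only the probable cause, so I want buffering measurements and pH at the window and in bulk spoil. I will also compare Pb isotope ratios between resins, and test the match to worms instead of assuming it.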